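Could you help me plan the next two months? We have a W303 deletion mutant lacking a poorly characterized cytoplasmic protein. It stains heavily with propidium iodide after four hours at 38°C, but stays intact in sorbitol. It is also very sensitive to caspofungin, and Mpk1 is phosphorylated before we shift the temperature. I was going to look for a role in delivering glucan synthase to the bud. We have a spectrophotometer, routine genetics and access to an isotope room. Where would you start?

I would hold off on trafficking. Excess glycerol can cause everything you describe by raising turgor, and the wall may actually be fortified. Steps 1 to 3 decide which project you have.

1. Begin deleting both GPD1 and GPD2 in your mutant and its parent. Leaving either gene can hide suppression. Use homozygous diploids if possible, for stronger lysis and fewer spontaneous suppressors. Repeat the staining, caspofungin test and blot. Relief of all three implicates glycerol.

2. While building strains, resuspend washed log-phase mutant and parental cells in water to an A600 around 0.7. Add Zymolyase 20T to 150 µg/ml and divide successive readings by the first. Keep a sample of each without enzyme, since water is itself an osmotic shock.

3. Quantify intracellular glycerol in unstressed cultures, normalized to density. Include fps1Δ, which should read roughly an order of magnitude above wild type.

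4. Read the results together. Fast digestion, normal glycerol and no relief justify your wall project. Slow digestion, high glycerol and relief favor glycerol homeostasis. If they conflict, report only constitutive wall stress. Zymolyase measures digestibility, and remodeling can make a defective wall resistant.

5. If glycerol is responsible, combine your deletion with fps1Δ and compare growth with the single mutants at a semi-permissive temperature, searching around 34.5°C. Overproduction should aggravate fps1Δ, whereas a defect in Fps1 function should add nothing.

6. Confirm retention by loading cells with labeled glycerol and following release after hypo-osmotic shock. Express release relative to the amount loaded, because channel mutants take up less. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite, which enters through Fps1, add support. An Fps1 blot cannot substitute, as poorly active channel can accumulate greatly.

This alternative was established in a single background without direct turgor measurements, so its frequency is unknown. Your own controls will show whether it applies here.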